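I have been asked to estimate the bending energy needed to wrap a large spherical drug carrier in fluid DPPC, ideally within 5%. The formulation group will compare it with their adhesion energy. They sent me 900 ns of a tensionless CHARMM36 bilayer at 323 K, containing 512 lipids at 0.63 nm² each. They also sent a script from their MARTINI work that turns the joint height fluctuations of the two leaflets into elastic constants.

Full wrapping of a sphere by a symmetric membrane costs about 8πκ, so any percentage error in the bending modulus κ passes straight into my answer. I first need to know whether this box can determine κ.

The leaflets share their undulations only below a wavevector qd. A MARTINI script may assume about 1.1 nm⁻¹, whereas CHARMM36 DPPC decouples near 0.82 nm⁻¹. Staying below 0.9qd limits me to 0.74 nm⁻¹.

Their box has L = √(512 × 0.63/2) = 12.7 nm. Using q = (2π/L)√(i² + j²) with integer indices, I find only 0.49 and 0.70 nm⁻¹ in range. Two magnitudes cannot determine κ, the tilt modulus κθ and qd, and extending the trajectory would add none. I need a new simulation.

1. I will build at least 1,800 lipids, about 24 nm across, which puts four magnitudes safely in range.

2. I will run without tension and budget upwards of a microsecond. The longest waves relax slowly, so several hundred nanoseconds is unlikely to reach 5%.

3. I will Fourier transform both phosphorus surfaces and form C(q) = Re⟨h₊h₋*⟩.

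4. I will fit L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴] with all three parameters free. Because the evidence behind this size is limited, I will reset the cutoff from my own qd and enlarge the patch if fewer than four magnitudes survive.

5. I will get errors by comparing equal-length wavevectors and shifting the cutoff, watching for κθ and qd compensating for each other.

6. I will then multiply κ and its error by 8π.

A κ near the expected 26 kT would imply roughly 650 kT, with 5% amounting to over 30 kT. If their adhesion energy falls within my final error bar, I cannot say whether full wrapping is favored.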